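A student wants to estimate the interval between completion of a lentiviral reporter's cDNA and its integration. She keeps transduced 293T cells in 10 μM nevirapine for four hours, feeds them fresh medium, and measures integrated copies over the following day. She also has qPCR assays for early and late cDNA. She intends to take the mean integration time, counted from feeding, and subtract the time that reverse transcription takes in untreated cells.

Each integrated copy has passed through three intervals since feeding: a wait W before synthesis resumes, a synthesis time S, and the desired interval I. Its total time is T = W + S + I. Subtracting the untreated synthesis time S₀ leaves I + W + (S − S₀). Any delayed or slowed synthesis is therefore wrongly assigned to integration.

First, consider whether S equals S₀. At drug concentration C, the relative rate is about r = 1/(1 + C/K), with K near 0.1 μM. If 1% of the dose remains, r is 1/2. If 10% remains, r is 1/11.

Second, count the particles available to resume. With decay rate d, the surviving fraction is exp(−4d). Taking a rough value of 0.3 per hour leaves about 30%, so the pause need not build a large reserve.

Third, combine these terms. If v is the output expected with every particle intact and uninhibited, the initial output is approximately v × r × exp(−4d). Setting r to one and correcting only for decay can still overstate recovery. The reason is unknown, and retained drug is only one candidate. She should expect a flat or gently rising curve and treat W and S as unknowns.

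Fourth, measure recovery, because the evidence covers few conditions. She needs untreated, pulsed and continuously drugged cultures with matched feeding. She should assay both cDNA products at feeding, hourly and much later, using one untreated reference. Only a quick departure from the drugged curve, with a slope like the initial untreated rise, supports her subtraction.

Finally, if recovery is slow, fit the cDNA with a lag or a fraction that never restarts, check the residuals after feeding, and validate on another pulse length. She can then estimate I relative to that measured cDNA production curve, or use untreated cultures and avoid the pause altogether.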